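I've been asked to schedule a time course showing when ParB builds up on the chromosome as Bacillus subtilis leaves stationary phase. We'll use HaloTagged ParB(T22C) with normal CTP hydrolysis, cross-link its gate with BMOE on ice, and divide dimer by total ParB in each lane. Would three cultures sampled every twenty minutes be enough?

Uneven harvests from thin cultures needn't trouble me, because each lane is normalised to its own total.

What does trouble me is using a passing state to stand for everything that has gone through it. If the stay is short, snapshots catch almost nothing. The internalised IL-10 receptor is seldom seen in compartments bearing the autophagy marker LC3, probably because its visits are brief, and slowing traffic with a drug exposes them.

Here the gate closes for loading, but much of the bound ParB apparently sits open. The cellular dimer is barely detectable even with every parS site, so extra cultures would just define a flat line, and I would miss any rise. Nor can I borrow the trapping trick: hydrolysis-blocked E78Q closes largely without parS.

Neither cross-link measures loading, so I'll schedule around ChIP-qPCR on hydrolysis-proficient ParB, using anti-ParB serum. I'll pilot the first and last time points, measuring recovery relative to input at the parS sites, their flanks and a distant locus, against a strain lacking parS. The change and scatter in that pilot will set my replicate number.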